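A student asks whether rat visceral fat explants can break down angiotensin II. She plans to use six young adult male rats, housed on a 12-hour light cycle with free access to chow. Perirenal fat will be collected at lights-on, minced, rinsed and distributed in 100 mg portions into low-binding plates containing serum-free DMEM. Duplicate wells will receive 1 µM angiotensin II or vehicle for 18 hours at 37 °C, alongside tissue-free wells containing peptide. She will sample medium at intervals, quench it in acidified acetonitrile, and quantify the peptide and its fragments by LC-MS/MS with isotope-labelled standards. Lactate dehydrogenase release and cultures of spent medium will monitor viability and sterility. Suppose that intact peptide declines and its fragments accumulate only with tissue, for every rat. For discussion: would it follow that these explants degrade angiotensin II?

I picture a molecule of angiotensin II entering the well and spending hours in warm medium. It could stick to plastic, break down spontaneously, bind a receptor or meet a peptidase. Adsorption and uptake would both lower its concentration, but neither alone would produce fragments. Chemical decay should also occur in the tissue-free wells, and there is no serum to supply enzymes. The vehicle wells would reveal fragments the fat releases on its own, which should be scarce beside a micromolar dose.

Meanwhile, the tissue has been cut, rinsed and left without circulation. Some cells will rupture, and the centres of larger pieces may become short of oxygen, so I wonder whether the peptide simply meets enzymes spilling from dying fat. Lactate dehydrogenase release should expose extensive damage, while the time course will show whether cleavage begins early or only after deterioration. Some leakage is inevitable, and secreted enzymes, vessel walls or traces of retained blood could also contribute. That would matter if she credited intact adipocytes or a particular peptidase, but her question concerns the explants as a whole. Microbes carried in with the tissue would be a real alternative, and the spent medium cultures address them.

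Next I follow the peptide out of the well. If digestion continued while samples waited, the measurements would overstate what happened in culture, but acidified acetonitrile should stop it promptly. Lipids from the fat could suppress ionization and mimic loss, but the labelled standards correct for that, and suppression would not explain rising products. Collection time and feeding state might alter the rate without changing whether cleavage occurs.

I am confident that the stated result would show that these explants degrade angiotensin II under these culture conditions, provided the planned viability and sterility readings are unremarkable. The risk of another explanation is small, and she is making no claim about rates in living rats. I would go ahead as planned.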